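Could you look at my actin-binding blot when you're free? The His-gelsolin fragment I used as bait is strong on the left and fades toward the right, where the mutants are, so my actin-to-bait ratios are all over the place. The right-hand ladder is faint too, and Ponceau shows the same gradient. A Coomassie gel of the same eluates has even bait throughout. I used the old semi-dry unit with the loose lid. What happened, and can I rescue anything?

From your description, the transfer was uneven, almost certainly because the loose lid gave poor contact on the right. The faint ladder and Ponceau gradient both point there, and the even Coomassie bait says your eluates are fine.

Don't use these ratios, because actin and gelsolin needn't lose signal equally. You may be able to quantify the Coomassie gel instead, if actin is visible at 42 kDa and separate from your fragment.

Otherwise, rerun the eluates and use a wet tank (100 V for an hour, chilled) or a semi-dry unit that closes properly. Roll out bubbles, put wild type on both sides and check Ponceau before blocking. If the eluates are gone, repeat the pull-down before calling any mutant weaker.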